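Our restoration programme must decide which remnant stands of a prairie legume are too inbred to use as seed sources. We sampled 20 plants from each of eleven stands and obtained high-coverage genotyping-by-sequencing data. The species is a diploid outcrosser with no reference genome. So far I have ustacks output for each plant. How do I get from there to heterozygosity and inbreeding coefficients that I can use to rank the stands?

Your ranking depends on how you build the reference. The standard cstacks merge can shed most shared tags unnoticed, with deep libraries suffering most. Also, if two alleles become separate reference entries, heterozygous plants look homozygous at both, and the variation you want to measure disappears.

1. Extract all consensus sequences, assign unique names containing the plant ID, and concatenate them as FASTQ with one high quality score throughout.
2. Feed this to ustacks with `-m 1 -M 2 -N 4`, so that single records count.
3. Select clusters representing at least 110 different plants.
4. Search these tags against themselves with blastn, leaving one from each set with 98% or greater identity.
5. Map the trimmed reads with Bowtie 2 and genotype with GATK, requiring about eight reads per call.
6. For each stand, calculate observed heterozygosity (Ho), expected heterozygosity (He), and FIS = 1 − Ho/He.

This approach has had little testing on recent Stacks releases, so verify that it captures nearly everything shared in a comparable cstacks run. Before excluding a stand, see whether its rank holds at neighbouring mismatch and identity settings. Tighten them if excess heterozygosity suggests merged paralogs.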